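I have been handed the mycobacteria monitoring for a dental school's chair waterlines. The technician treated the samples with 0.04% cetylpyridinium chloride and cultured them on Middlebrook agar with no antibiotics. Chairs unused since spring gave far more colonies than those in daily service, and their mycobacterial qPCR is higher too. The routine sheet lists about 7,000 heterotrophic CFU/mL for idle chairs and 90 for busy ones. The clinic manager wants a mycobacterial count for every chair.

That figure of 7,000 heterotrophs worries me. With so much background, organisms that escape the pretreatment could outnumber mycobacterial colonies ten to one. The qPCR cannot reassure me, since idle tubing can favour both groups. I'll randomly pick at least a tenth of each chair's colonies, identify them by MALDI-TOF, and multiply that chair's count by the mycobacterial proportion of isolates analyzed. My expectations come from tap water, so these picks will test them. If an idle chair's count collapses while its qPCR is high, I'll report compromised culture without clearing the chair.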